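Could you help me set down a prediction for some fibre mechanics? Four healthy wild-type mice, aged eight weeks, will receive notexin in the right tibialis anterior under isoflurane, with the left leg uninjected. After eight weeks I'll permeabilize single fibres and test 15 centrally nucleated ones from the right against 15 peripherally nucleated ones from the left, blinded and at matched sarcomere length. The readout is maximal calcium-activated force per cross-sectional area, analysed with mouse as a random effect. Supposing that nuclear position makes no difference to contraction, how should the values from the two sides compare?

The right-leg fibres differ from the left in having regenerated as well as in nuclear position, so equality requires that regeneration leave force per area essentially unchanged. Immature fibres with sparse myofibrils would be weaker wherever their nuclei sat. However, notexin spares satellite cells and basal lamina, and young mouse muscle is reinnervated and largely restores adult myosin within about a month. Permeabilized fibres also bypass excitation and calcium release, and isolation excludes interstitial fibrosis from the measured area.

Lasting shifts in fibre type or size are possible. The tibialis anterior is overwhelmingly fast, though, and its fast subtypes differ only modestly in specific force. As a rough example, switching a quarter of the fibres to a subtype 15% weaker would move the mean by under 4%. Size is largely handled by dividing by area.

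That division assumes that area errors cancel between legs. Swelling after permeabilization should be similar in two mature myofilament lattices, and a central nuclear chain occupies only roughly 1–2% of the section. Branched or irregular regenerated fibres could be mismeasured, but a 10% bias would require a consistent diameter error of about 5% on one side, which is unlikely in uniform segments measured for both width and depth.

If nuclear position has no effect, the two sides should therefore give approximately equal maximal force per cross-sectional area, with a right-to-left ratio near one and broadly overlapping values. Diameter and absolute force may differ, but residual effects of regeneration on specific force should be small beside ordinary fibre-to-fibre scatter.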